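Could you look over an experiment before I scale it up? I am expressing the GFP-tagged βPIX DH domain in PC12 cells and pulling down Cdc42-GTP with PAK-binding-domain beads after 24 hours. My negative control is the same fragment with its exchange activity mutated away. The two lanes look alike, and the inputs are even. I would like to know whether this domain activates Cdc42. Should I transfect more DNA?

Add a GFP-only sample first, because both lanes may already be elevated. Active non-muscle myosin II inhibits Dbl-family exchange factors (GEFs) by binding their DH domains. A dead fragment can still compete for myosin and raise Cdc42-GTP, apparently by freeing endogenous GEFs. Using it as your baseline would erase that effect.

Match fragment expression, growth factor exposure and harvest times. Divide pulled-down Cdc42 by total Cdc42, then divide by the same ratio for GFP alone. Similar increases with both fragments suggest a noncatalytic mechanism. Probe for Rac1 too.

Next, immunoprecipitate endogenous βPIX with an antibody that binds outside the DH domain, and blot for myosin IIB. Displacement predicts less myosin per unit of recovered βPIX. As an independent way to release GEFs, give control cells 50 µM blebbistatin for 30–60 minutes.

Active Cdc42 can itself break up the complex, so ask whether displacement persists with dominant negative PAK1. The evidence is limited and labs disagree, so let these checks decide whether the explanation fits your cells.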